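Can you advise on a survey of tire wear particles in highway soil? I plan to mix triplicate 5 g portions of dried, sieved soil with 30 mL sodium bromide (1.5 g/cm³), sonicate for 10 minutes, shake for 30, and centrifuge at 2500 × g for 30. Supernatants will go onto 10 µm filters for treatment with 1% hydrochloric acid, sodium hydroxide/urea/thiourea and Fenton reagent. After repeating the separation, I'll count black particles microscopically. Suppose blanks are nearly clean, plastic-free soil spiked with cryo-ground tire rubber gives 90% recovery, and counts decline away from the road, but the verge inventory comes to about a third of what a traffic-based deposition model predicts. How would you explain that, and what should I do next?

I start at the tread, where rubber has a density of roughly 1.2 g/cm³. Abrasion kneads road minerals into it, giving particles commonly around 1.5 to 2.2. Some leave in runoff or air, so the model may overestimate verge deposition.

Those reaching the soil then meet the bromide. With minerals at 2.65 g/cm³, I calculate that roughly 20% by volume is enough to sink one. That is an ordinary loading, and sonication is unlikely to remove embedded grains. These particles enter the pellet, and do so again on repetition. The clean cryo-ground spike floats, so its 90% recovery argues against large digestion or handling losses but misses this one. Clean blanks and a distance gradient would look the same either way.

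At the filter and microscope I lose the finest particles, though probably much more number than mass.

My leading explanation is therefore dense particles left in the pellet, a loss that could plausibly reach two thirds. I'd re-extract the pellets with sodium polytungstate at about 1.9, then 2.2 g/cm³, confirm tire material in each fraction by SEM-EDX or pyrolysis GC-MS, and measure recovery with road-worn particles. Until then, I'd report only a buoyant fraction and leave the model unchanged.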